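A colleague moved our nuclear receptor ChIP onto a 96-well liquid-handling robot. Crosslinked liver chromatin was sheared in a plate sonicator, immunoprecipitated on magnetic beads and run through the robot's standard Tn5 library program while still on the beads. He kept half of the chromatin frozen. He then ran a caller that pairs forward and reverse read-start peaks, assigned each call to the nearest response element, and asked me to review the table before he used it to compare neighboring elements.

Taken as it stands, the table could credit binding to the wrong element. The caller assumes forward starts lie left of the protein and reverse starts lie right, as they do at sonication breakpoints. On-bead tagmentation puts both kinds on both sides and can favor longer fragments, so resolution gets worse. Automation changes none of this, and adding Tn5 is unlikely to help much.

I recommend repeating the ChIP from the frozen chromatin with a ligation program. Elute, reverse crosslinks, purify, end-repair, A-tail, ligate adapters and index by PCR. Keep short inserts during cleanup and sequence paired-end. At strong, isolated elements, measure the distance d between the strand lobes. Move each strand's starts inward by d/2, smooth, and call summits. Leave elements unresolved when they are closer than the error seen in summit-to-motif distances and replicates.

This behavior is documented for few factors, so he should plot his current reads by strand in 200 bp and 2 kb windows. If the strands are mixed, he can still use fragment-coverage summits, provided he measures their error.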